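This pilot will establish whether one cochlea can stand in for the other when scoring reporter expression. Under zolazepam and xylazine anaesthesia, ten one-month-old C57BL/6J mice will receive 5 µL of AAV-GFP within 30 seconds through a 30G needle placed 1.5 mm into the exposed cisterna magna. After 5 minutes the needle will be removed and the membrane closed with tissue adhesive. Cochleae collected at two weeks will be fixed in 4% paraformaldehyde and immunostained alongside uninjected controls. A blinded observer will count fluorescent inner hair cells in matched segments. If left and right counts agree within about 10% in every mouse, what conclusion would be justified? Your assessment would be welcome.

Let's trace the delivery first. The cisterna magna is a midline space, and its fluid reaches each cochlea through that side's aqueduct. Similar exposure is therefore what we would expect, and the pilot tests whether needle position or anatomy upsets it.

Could injury produce misleading agreement? We are adding 5 µL quickly to roughly 35–40 µL of cerebrospinal fluid, so pressure will rise briefly. But the needle never enters the ear, the cranial and spinal spaces absorb much of the volume, and the vector arrives diluted. To explain our result, damage would have to kill many inner hair cells almost equally on both sides in all ten mice. That is unlikely, and it would leave obvious gaps compared with the uninjected controls. Age-related loss in this strain is also negligible for these cells at six weeks.

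We should also look at the level of labelling. Agreement between almost empty cochleae would tell us little, and near-complete labelling could conceal unequal doses. The counts themselves will reveal either extreme, and saturation would only restrict extrapolation to lower doses or to intensity.

With clear labelling above the controls, we can conclude that either cochlea can stand in for the other, to within about 10%, when counting GFP-positive inner hair cells in matched segments with this vector, dose, route and time point. We can score one and use its partner for another assay, remembering that both are treated and that hearing has not been tested.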